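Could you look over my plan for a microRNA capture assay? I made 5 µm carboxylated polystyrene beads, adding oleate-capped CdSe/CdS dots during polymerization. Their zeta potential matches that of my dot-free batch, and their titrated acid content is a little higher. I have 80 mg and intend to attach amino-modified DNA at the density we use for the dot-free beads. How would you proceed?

I would first spend some beads finding out how many sites still couple. Even dots added during polymerization can end up at the surface, probably blocking carboxyls. Titration can rise regardless, and zeta potential need not move. Provisionally allow for losing a third or more, though the evidence for that estimate is narrow.

Take replicate 5 mg portions of both batches, including no-EDC controls. Give them an hour with excess EDC/sulfo-NHS in pH 5 MES, then a night with the cleavable amine N-APPA in pH 8 phosphate. Include a higher dose to verify saturation.

Wash thoroughly and release the bound label with 4 mM TCEP for 45 minutes. Spin down, rinse twice and combine the supernatants, so that the beads cannot distort your reading at 343 nm. Sites in nmol/mg equal 10⁶AV/(8,000lm), using blank-corrected absorbance A, volume V in mL, path l in cm and mass m in mg.

The loaded batch's result is your upper limit. DNA is bulkier, so choose its input with a separate dose series.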